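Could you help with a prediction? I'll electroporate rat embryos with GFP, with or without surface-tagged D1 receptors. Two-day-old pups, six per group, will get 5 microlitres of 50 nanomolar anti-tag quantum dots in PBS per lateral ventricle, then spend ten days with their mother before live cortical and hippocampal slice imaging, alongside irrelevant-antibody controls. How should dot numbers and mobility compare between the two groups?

The ten-day wait matters most here. Within hours, dots should reach tissue near the ventricles and label tagged D1. But surface receptors are internalised and replaced over hours to days, antibodies dissociate or degrade, and cerebrospinal fluid turnover removes the free dots that could label new receptors. The brain also grows substantially. To preserve a useful surface signal, the complexes would have to survive several rounds of receptor turnover, which is unlikely. The fluorescent cores can outlast them, so a visible dot need not mark a surface receptor.

Microglial activation could conceivably remove dots before they bind, but a quarter of a picomole per ventricle is unlikely to provoke clearance that fast. Ordinary scavenging over ten days is more plausible and needs no inflammation.

I would therefore expect few dots in either group, mostly stationary or confined in endosomes, lysosomes or phagocytes, with occasional directed transport. D1 neurons may retain some excess of internalised dots, but mobile surface dots should be near the GFP-only and irrelevant-antibody background. To see the intended excess of laterally diffusing dots, slice about three hours after injection. If you need twelve-day-old tissue, inject on that day and check penetration, or label the acute slices.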